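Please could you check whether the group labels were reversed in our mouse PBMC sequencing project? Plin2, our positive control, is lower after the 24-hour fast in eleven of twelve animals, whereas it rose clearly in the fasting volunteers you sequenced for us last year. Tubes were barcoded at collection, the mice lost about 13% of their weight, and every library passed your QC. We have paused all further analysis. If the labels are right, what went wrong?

A label reversal is very unlikely, and probably nothing went wrong with the experiment. Barcoding at collection makes tube swaps unlikely, and 13% weight loss fits a 24-hour fast. The weak link is the positive control. PPARα targets rise in fasting human PBMCs, but in mouse PBMCs at 24 hours, Plin2 tends to fall while Cpt1a and Slc25a20 show no clear rise.

Look instead at Srebf1, Insig1 and Scd1, which should fall across the group as lower insulin turns down the SREBP-1 lipid synthesis pathway. These patterns vary between labs, so check them in your data against verified labels.

The reason for the species difference is unclear. A day without food is a much more severe challenge for a mouse, and its PBMCs are a different mixture of cells. Fasting also sharply reduces circulating monocytes in mice and redistributes lymphocytes. Since monocytes express Plin2 well, losing them could lower the bulk signal without any decrease per cell. Agreement in eleven of twelve animals argues against noise or occasional mix-ups.

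Library QC can't exclude an inverted sample sheet or analysis contrast, and I haven't yet verified either. The quickest check is to match each barcode to your collection log and that animal's weight change, then plot normalised Plin2 counts by sample. If the counts are lower in samples taken after weight loss, the direction is right. If they are higher, the comparison was reversed and just needs rerunning. Set fed as the reference explicitly, because R's alphabetical default puts "fasted" first.

To separate cell composition from regulation, look at Ly6c2, Ccr2, Csf1r and Lyz2 in the existing data. If they fall and Plin2 tracks them, monocyte loss is the likely reason. Higher glucocorticoid-responsive transcripts, such as Fkbp5 and Tsc22d3, would give further support to the fasted labels, as would raised beta-hydroxybutyrate in any saved plasma.

Once the records match, I'd resume with the labels unchanged, keep all twelve animals and use weight loss as your evidence of fasting, with a fall in the SREBP-1 genes confirming the PBMC response. If Plin2 itself matters to your conclusions, add blood cell counts and qPCR on sorted monocytes and lymphocytes to the next cohort.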